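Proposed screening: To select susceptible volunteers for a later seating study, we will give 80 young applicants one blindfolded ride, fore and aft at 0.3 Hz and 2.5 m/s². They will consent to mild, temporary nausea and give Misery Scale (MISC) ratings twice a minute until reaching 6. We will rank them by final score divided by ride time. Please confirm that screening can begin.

Colleague's comments: The promise made to applicants depends on catching a rising response between checks. Numbered stages make that look easy, but they specify sequence alone, and several may fit inside one interval. Here the whole passage from mild nausea to vomiting can fall between two ratings, so the consent form understates the burden.

MISC 6 secures no time to act. Although the evidence is slim and the cause unidentified, anticipate retching or vomiting in 6–25% of single rides.

Please revise before starting. Either disclose vomiting as expected and equip for twenty cases, or stop before nausea. For screening I favour stopping at the first 4 or higher, since model fits ending as early as 3 appear to track susceptibility reasonably well. Prevention isn't assured, so still mention vomiting, have applicants report changes straight away, and pilot the rule with recording continued after the sled halts.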